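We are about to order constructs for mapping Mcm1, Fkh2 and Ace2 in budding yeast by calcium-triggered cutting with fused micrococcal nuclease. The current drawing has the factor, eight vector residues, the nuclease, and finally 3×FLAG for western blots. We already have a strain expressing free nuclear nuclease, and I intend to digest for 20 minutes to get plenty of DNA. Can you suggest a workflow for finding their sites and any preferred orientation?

Change the drawing before you order. Move 3×FLAG between the factor and the nuclease, after the eight vector residues. With a few joining residues, that gives a mostly hydrophilic spacer of about 33. Your present spacer offers no assurance of crisper cuts and could leave a bound factor unable to cleave, probably through lack of reach.

Then work in this order.

1. Examine each factor's domains and tag the end that sits closest to DNA. Seek directionality here. When a long tail or extra domain lies in the way, both flanks may be cut, so consider ordering the opposite fusion too.

2. If you still want the eight-residue design, make it as a companion for each factor. A western band with no digestion means you should restore the spacer before ruling out binding.

3. Make about 30 seconds after calcium your main time point for site calls and orientation. Judge direction only at motifs scoring p < 0.001, because poorer matches can lose the asymmetry.

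4. Treat 20 minutes as an extra. Whether late peaks with poor motifs represent binding is unsettled, so verify them independently, for example by ChIP. Your control strain would not exclude incidental cutting of open chromatin beside real sites. Apply the same motif search and alignment to random positions, then compare DNA shape and the fraction within 250 bp of a strong site.

5. Orient sites by motif strand and calculate mean fragment ends per base in 100 bp windows. For fusion and control alike, compute counts × genome size ÷ mapped fragments. Subtract the control.

6. Look for several-fold to many tens of fold more cutting at established targets than at random regions. Then assess sidedness. A single cut flank reveals orientation, while two cut flanks are inconclusive. A bipartite motif may also be cut in its exposed middle.

These design rules come from very few proteins, and 33 is not a proven optimum. Your paired constructs will show how well they transfer.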